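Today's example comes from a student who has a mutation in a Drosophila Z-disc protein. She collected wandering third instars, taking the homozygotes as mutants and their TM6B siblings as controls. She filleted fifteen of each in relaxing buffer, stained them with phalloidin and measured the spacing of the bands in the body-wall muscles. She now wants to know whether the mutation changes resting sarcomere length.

You might just compare her two means. But third instars differ in size, and bigger larvae tend to have longer sarcomeres, so an undersized mutant can look defective. Her controls also carry Tubby, which itself shortens sarcomeres. She needs new controls without that marker.

Have her choose larvae of similar size, pin them alike and image only VL3, measuring each fibre between its attachments. In a pilot, she plots sarcomere length against fibre length for each genotype. That slope, times the gap in mean fibre length, approximates her bias. Labs disagree about this relationship, so always make the plot yourself.

Now comes the essential step. Before the main experiment, she fixes one fibre-length window that both genotypes occupy, perhaps 400–500 µm. She averages qualifying fibres per larva, confirms that fibre lengths are balanced, compares genotypes and reports exclusions. If the mutation itself shortens fibres, she shows the unmatched result too and compares body mass.

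Finally, she measures crawling, because reduced contraction can lengthen sarcomeres without the protein setting their length directly.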